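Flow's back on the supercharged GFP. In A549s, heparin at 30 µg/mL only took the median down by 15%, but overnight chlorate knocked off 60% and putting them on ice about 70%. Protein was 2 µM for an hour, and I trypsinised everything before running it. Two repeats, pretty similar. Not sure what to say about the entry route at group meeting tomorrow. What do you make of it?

My best bet is endocytosis helped by sulfated proteoglycans. For tomorrow, I'd say: "In two experiments, uptake was largely temperature and sulfation dependent, consistent with proteoglycan-mediated endocytosis, although heparin competition was weak at the dose tested."

- Chlorate is your best evidence, but it reduces sulfation generally and can stress cells, so it doesn't single out heparan sulfate.
- Ice supports endocytosis without identifying the pathway. The remaining 30% could be autofluorescence or surface GFP that survived trypsin, so I wouldn't call it direct translocation.
- Heparin was probably underdosed. At about 15 kDa, 30 µg/mL is 2 µM, only one chain per GFP, and the resulting complexes may still enter cells. Short of a clear excess, heparin can either lower uptake or raise it, probably by forming aggregates that cells endocytose, so one weak result doesn't rule out heparan sulfate.

Next, premix the protein with 3, 10, 30, 100, 300 and 1,000 µg/mL heparin. A steep fall at the higher doses would resolve the discrepancy, while a low-dose rise or persistent signal would make me look for aggregates by microscopy or light scattering. Give every sample three cold 1 mg/mL heparin washes before trypsin, gate on live cells and subtract the untreated background.

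Alongside that, add 10 mM sodium sulfate during chlorate treatment to test for rescue, with matched sodium chloride as an osmotic control. If it's still ambiguous, heparinase III tests heparan sulfate directly.

Show both repeats as individual points, and call the readout uptake, since flow can't distinguish endosomal from cytosolic GFP.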